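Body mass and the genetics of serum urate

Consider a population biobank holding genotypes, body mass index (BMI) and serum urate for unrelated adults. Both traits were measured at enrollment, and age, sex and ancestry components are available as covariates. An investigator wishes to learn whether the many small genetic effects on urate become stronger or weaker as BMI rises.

The analysis must allow for urate modifying genetic effects on BMI. Measured BMI would then contain g×urate, with g a genetic value. Multiplying it by an interaction score that has picked up g gives roughly g²×urate, which predicts urate by construction. Neither replication nor robust standard errors cures this bias. BMI's additive polygenic score lacks the offending term and therefore belongs in the product.

Standardize the traits and divide participants 80:20. In the larger group, fit two models for each dosage G, with covariates:

urate ~ aG + BMI + b(G×BMI)

BMI ~ dG

In the smaller group, form standardized scores A = ΣaG, I = ΣbG and D = ΣdG. Verify that D predicts BMI, then test I×D in:

urate ~ A + measured BMI + I + I×D + covariates.

Repeat everything with the traits exchanged, using a threshold of 0.025 for each direction. A single significant direction is informative when the other was adequately powered, while two may indicate mutual modification. Neither outcome proves causation. Because support comes chiefly from simulation, check calibration by simulating traits on the biobank's genotypes.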